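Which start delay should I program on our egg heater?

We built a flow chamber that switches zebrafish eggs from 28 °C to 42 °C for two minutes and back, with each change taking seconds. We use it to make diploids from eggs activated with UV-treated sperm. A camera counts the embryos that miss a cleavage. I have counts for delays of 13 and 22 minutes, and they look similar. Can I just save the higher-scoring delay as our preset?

Try 18 minutes as your preset. Your camera detects likely genome doubling, but many embryos that stall cleanly still become malformed or die. Their health depends on the stage heated, and tolerance is best in a roughly two-minute gap between pronuclear fusion and first prophase. Your delays fall on either side of it.

The evidence for the advantage is limited, and local timing can shift. Stain unheated embryos fixed every two minutes to find when fusion ends. Then test delays from 12 to 24 minutes in two-minute steps across several clutches, scoring day-one morphology and swim bladders at five to seven days.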